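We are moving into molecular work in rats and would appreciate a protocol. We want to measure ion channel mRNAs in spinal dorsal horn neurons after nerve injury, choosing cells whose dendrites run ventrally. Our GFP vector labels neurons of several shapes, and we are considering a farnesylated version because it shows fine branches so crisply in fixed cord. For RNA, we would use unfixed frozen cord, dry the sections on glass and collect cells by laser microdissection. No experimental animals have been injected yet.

The decision that matters most is the reporter. Both of your candidates look excellent after fixation, yet become undetectable in unfixed sections that are dried and dehydrated. Plain GFP apparently leaks from freeze-damaged cells, and the lipid anchor does not rescue the signal. Fluorophores fused to multipass transmembrane proteins do retain cell outlines.

That evidence is qualitative and comes from mouse dentate gyrus and cultured cells, so rat cord needs its own pilot.

1. Obtain a vector expressing ChR2-YFP or eNpHR3.0-YFP as one continuous protein. Reject designs with a 2A or IRES before the fluorophore. Since these proteins transport ions and you study channel transcripts, consider their effects and give controls the same vector.
2. Inject pilot animals, aiming to label around a tenth of the cells. Crowded dendrites cannot be traced to their owners.
3. Freeze the cord unfixed and cut at 10–12 µm in a plane containing the ventral dendrites.
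4. Allow five minutes of air-drying. Just before microdissection, run slides through 75%, 95% and 100% ethanol, 30 seconds per bath, and finish with one minute of xylene.
5. Inspect at about 40×. Inject the main cohort only if dendritic direction is readable at this stage.
6. Collect somata quickly to beat bleaching, and lyse batches within about an hour. Load 100–300 cells per sample onto one column, budget provisionally for 2–3 pg of RNA each, and use low-input amplification before qPCR.
7. Verify cell-type markers, and look for reporter mRNA around tenfold above that in separately captured unlabeled neighbors. Overlap prevents perfect purity. Test RNA integrity on thousands of cells.

Should you later want labeled somata regardless of shape, try your present GFP first. Embed the cord fresh, barely warm sections onto precooled slides, keep them frozen, then move rapidly through 70%, 95% and 100% ethanol and xylene. With optimization, cell bodies can stay distinct, although EGFP diffuses more than tdTomato.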